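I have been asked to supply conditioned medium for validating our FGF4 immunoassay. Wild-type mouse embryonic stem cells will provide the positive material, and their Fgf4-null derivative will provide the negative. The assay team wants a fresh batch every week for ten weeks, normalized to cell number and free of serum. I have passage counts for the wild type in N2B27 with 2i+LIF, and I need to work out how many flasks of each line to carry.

My first thought is to keep everything serum-free, since the product must be. But ten weeks is long-term culture, and Fgf4-null cells can proliferate far more slowly under those conditions. Having a MEK inhibitor in both flasks does not guarantee equal growth.

I will therefore separate the running stock from the collection flasks. The null stock goes on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. Each week I will wash the collection flasks and give them at least one day without serum. Only then will I add the fresh medium to be conditioned. The wild type does not need serum, but I will give it the same history to keep the samples comparable.

Flask numbers must come from the null line's own counts. If I harvest F times what I seeded, I can split no more thinly than 1:F.

The slowdown is known from just one genetic background, and its cause is unexplained. I will log doublings for all ten weeks to see how ours behaves.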